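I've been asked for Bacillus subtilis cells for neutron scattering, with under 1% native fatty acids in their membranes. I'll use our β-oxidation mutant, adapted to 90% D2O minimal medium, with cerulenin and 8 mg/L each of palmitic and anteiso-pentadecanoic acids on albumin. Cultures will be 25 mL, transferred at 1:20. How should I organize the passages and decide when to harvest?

This amounts to washing something out of a system that knows how to make it. In any such job, the dilution factor describes only the molecules present at the start. Unless production stops at once and entirely, new ones join them, and the pool shrinks more slowly than calculated.

On paper, two transfers leave 0.25% of the native chains, comfortably within my limit. But that trusts cerulenin to be perfect, and I could spend the beam time on a membrane quite unlike the one I model. In this medium, clearance and adaptation take more like five to eight passages. That range has limited support, and continued synthesis is an untested explanation, so I'll use it only for booking time.

The harvest itself will depend on GC/MS of fatty acid methyl esters at every passage. First I'll titrate the cerulenin batch, starting near 50 µg/mL, for a dose that stops growth without fatty acids but allows rescue with them. I'll add it fresh, transfer at an OD600 of 0.8–1.0, and keep a parallel inhibited flask without fatty acids, which should not grow. I'll follow the iso-branched chains and anteiso-17:0, stop when native species total under 1%, and confirm that on the harvested cells.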